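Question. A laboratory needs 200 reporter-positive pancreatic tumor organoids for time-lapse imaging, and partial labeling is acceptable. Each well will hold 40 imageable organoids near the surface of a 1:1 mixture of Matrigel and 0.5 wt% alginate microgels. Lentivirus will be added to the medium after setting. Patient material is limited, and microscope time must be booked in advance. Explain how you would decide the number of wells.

Model answer. The calculation needs a delivery efficiency for a composite, and the handiest figures describe its separate constituents. Such figures can be badly wrong for a mixture, whose structure differs from that of either pure material. Any error then carries straight into the size of the experiment.

Wells equal organoids needed divided by the product of organoids per well and positive fraction. Reasoning from nearly impenetrable Matrigel and fine-meshed bulk alginate, one might allow 2% and book 250 wells. That would probably waste most of the tissue and imaging time.

The relevant fact is that this microgel mixture largely lifts Matrigel's barrier, letting nearly 90% of breast cancer organoids become positive. Why it does so is unproven. A provisional fraction of 0.8 gives 200 ÷ (40 × 0.8), rounded up to seven wells.

Pancreatic tissue may differ, so pilot dose and exposure before booking, with suspension-transduced, pure Matrigel and vector-free controls. Score after a few days at the intended depth, then replace 0.8 with the fraction measured in the composite itself.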